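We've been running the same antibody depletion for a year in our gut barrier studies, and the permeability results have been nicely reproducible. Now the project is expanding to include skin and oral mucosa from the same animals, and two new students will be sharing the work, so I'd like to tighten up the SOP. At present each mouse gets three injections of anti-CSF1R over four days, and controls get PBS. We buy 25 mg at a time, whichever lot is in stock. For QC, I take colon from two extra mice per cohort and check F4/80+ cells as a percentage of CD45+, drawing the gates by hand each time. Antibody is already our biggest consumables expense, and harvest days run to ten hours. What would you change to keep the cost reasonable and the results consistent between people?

Keep the dosing, since it works, but confirm depletion in skin and oral mucosa in a pilot of three or four mice per group, because tissues respond differently. Stain for Langerin too: in the tongue, at least during acute thrush, short courses remove Langerin+ dendritic cells (also CD64-high there) but largely spare macrophage-like cells, so your colon QC could mislead. Include an isotype arm once. If it matches PBS, keep PBS routinely.

Reserve a year's supply from one lot at a bulk price, and compare new lots before switching.

Replace the extra QC mice with tissue from experimental animals, saving antibody. For colon, add CD64, Siglec-F and counting beads, and report macrophages per milligram, since eosinophils also express F4/80 and percentages can mislead. Use one gating template per tissue, and have both students analyze the same files blind.

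To shorten harvests, fix skin and oral tissue for later staining and stagger cohorts, balancing treatments across days and students.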